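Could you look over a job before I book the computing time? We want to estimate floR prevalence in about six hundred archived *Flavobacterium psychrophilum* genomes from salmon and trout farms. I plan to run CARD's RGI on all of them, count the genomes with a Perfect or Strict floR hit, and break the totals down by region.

Run one genome first: a public carrier of the species' 413-amino-acid floR variant, using exactly your planned settings. It matches the reference at about 99%, but RGI's 2023–2024 web version puts it slightly under the bitscore threshold and files it as Loose. With nudging to Strict off, such carriers go uncounted.

If yours misses it, my bet is on adding `--include_loose` and keeping high-identity hits that cover most of the reference, since the background hits sit under 70% identity. Compare those calls with ResFinder's, imperfect matches too. Book the full run once your settings recover that carrier.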